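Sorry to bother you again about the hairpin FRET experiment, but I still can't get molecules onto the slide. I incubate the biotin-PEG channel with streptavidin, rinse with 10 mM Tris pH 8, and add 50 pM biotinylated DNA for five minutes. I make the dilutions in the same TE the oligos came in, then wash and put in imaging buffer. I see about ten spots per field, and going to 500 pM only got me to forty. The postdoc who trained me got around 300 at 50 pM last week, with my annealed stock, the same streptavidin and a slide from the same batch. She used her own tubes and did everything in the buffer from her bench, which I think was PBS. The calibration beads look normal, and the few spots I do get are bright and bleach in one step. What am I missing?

You're most likely missing salt. In TE or 10 mM Tris, DNA is repelled by the slightly negative surface and rarely reaches the streptavidin, whereas PBS has about 150 mM salt to screen that charge. Low salt can also destabilise a short annealed handle, separating your dyes from the biotin strand.

1. Make fresh dilutions from the annealed stock in PBS, or Tris with 150 mM NaCl, and use that buffer for the streptavidin and every rinse. Go back to 50 pM for five minutes, since 500 pM may now overcrowd the field.
2. Use low-binding tubes, because loss to plastic is the next likeliest cause at picomolar concentrations. Include 0.1 mg/ml BSA and dilute from about 10 nM just before loading.
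3. To find out which mattered, compare TE and PBS in neighbouring channels using your usual tubes, and run PBS with her tubes in a third. If both PBS channels reach a few hundred spots, it was salt. If only the third does, it was the tubes.

If all three stay sparse, the surface or streptavidin may have deteriorated since last week. Try a freshly opened slide, warmed before unsealing, with a fresh aliquot of streptavidin at 0.2 mg/ml, and ask her to load a channel alongside yours.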